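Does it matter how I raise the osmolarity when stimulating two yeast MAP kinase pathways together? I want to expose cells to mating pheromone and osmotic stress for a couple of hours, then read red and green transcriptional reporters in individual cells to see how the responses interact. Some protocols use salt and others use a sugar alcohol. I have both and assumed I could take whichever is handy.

It matters, and KCl is the better default. At 10 µM alpha factor, expect two hours in 1 M sorbitol to be about five times as lethal as 0.75 M KCl, killing around a third of cells. The casualties stop expressing reporters and can acquire red fluorescence, making compatible responses appear mutually exclusive. Testing each stimulus separately misses this. Stain the combined sample with 0.01% methylene blue, calculate blue divided by total, and omit dead cells using a reporter-independent criterion. Few strains have been characterized, so verify survival in yours.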